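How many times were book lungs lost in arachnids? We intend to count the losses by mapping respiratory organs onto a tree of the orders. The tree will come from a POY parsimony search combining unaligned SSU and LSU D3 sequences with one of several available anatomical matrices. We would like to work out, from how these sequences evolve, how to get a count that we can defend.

Your sequences would be aligned with anatomy in the score. Insertions and deletions obscure homology, so POY minimizes sequence cost(tree, alignment) + morphological cost(tree). Swapping matrices can therefore change alignment, clades and your count. That clades vanish because nucleotides accommodate anatomy is the assumed step, though a likely one.

RNA folding outlasts sequence change, supplying homologies independently of anatomy. Load structurally aligned sites as prealigned and optimize each ambiguous region separately. At equal costs, expect steadier trees, without assurance of accuracy. Count losses on constrained trees from two matrices, and call any disagreement unsettled.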